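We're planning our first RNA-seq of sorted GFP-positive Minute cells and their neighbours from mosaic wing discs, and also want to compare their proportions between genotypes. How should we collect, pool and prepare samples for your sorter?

I'd collect three or four independent replicates per genotype, each pooling about 40 to 60 discs, and sort GFP-positive and GFP-negative cells from the same tube. Aim for at least 10,000 cells per fraction with a low-input library kit, and run a pilot to check yield. Match heat shock and stage, and include every genotype on each sorting day. Sex larvae before pooling and use one sex throughout. Minute clones tend to cover less of the pouch in males, so an uneven mix can skew your proportions as well as gene expression. Females should yield more Minute cells.

Dissect into cold Schneider's medium within about 45 minutes. Rinse in PBS, digest in trypsin-EDTA or 10x TrypLE for roughly 15 to 30 minutes at room temperature with gentle pipetting, and quench with serum. Spin at 300 g for five minutes, resuspend in 300 µl PBS with 1% BSA, filter at 40 µm, add DAPI and keep on ice. Bring GFP-negative discs for gating.

Book a 100 µm nozzle at about 20 psi, gate live singlets, and sort directly into lysis buffer in low-binding tubes. Freeze on dry ice.

For proportions, treat each pool as one replicate, and confirm by imaging about 15 intact discs per genotype from the same sex, since dissociation can preferentially lose fragile Minute cells.

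The GFP-negative fraction will include distant cells and myoblasts as well as true neighbours. Trimming off the notum removes most myoblasts, but isolating touching cells needs a contact label. If possible, also sequence wholly Minute and wild-type discs to separate competition from the Minute state itself.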